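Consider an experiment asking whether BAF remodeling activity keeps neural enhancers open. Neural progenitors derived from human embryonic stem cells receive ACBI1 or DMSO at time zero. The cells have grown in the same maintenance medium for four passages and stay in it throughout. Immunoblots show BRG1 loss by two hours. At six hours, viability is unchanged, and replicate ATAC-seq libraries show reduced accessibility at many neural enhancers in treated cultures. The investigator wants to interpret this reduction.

A hasty verdict would reject these data because dosing did not begin a day early, and would discard a sound experiment. Pretreatment matters when a differentiation cue starts a brief fate decision. A degrader added with that cue may act too late, since leftover protein or persisting chromatin states could carry cells through the decision. In that setting, one depletes first and then varies start and washout times separately.

These progenitors remain in their usual maintenance medium. There is no cue for depletion to precede, and removal of the protein is itself the event being followed. An extra day of exposure would give secondary effects more time to accumulate.

Proceed with the ordinary analysis. Check library quality, count fragments in a common peak set, and compare treated replicates with time-matched DMSO, using a normalization that tolerates widespread loss of signal. Read the reduction as evidence that these enhancers need ongoing remodeling to remain fully open. Because ACBI1 also removes SMARCA2 and PBRM1, use a selective perturbation before assigning the effect to BRG1 alone.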